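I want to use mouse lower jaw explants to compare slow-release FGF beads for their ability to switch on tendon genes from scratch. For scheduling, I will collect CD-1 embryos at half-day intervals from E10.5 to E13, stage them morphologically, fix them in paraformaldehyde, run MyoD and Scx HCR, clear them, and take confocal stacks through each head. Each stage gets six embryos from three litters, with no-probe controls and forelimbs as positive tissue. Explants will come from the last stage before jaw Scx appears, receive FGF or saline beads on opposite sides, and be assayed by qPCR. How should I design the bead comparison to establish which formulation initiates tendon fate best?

My comparison only tests initiation if the explants start without tendon progenitors, and I have assumed that my series contains such a stage. Scx may well be present in the mandibular arch by E10.5, long before recognisable tendons. If so, FGF could raise the qPCR signal by maintaining or expanding existing cells, and I would rank the beads on the wrong property.

I could also mistake weak early expression for absence. The forelimb is thin and accessible, whereas I am imaging jaw mesenchyme within a whole head, so a bright limb does not establish sensitivity there. Jaw MyoD helps to exclude failed penetration, but it uses another channel and is itself only beginning to appear at early stages. No-probe controls reveal background, not missed signal. Staging noise worries me less, given morphological staging and three litters. The starting tissue therefore needs to look negative by the assay I will use afterwards.

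The bead control has its own weakness. Slow-release formulations may differ in polymer, heparin content and stiffness, any of which could alter Scx or bind endogenous FGF. A generic saline bead would credit those effects to the delivered protein. In such a small jaw, FGF could also reach the opposite side, most of all from the formulation that spreads furthest, shrinking its apparent advantage.

I will extend the series back to E9.5 and choose the latest stage at which freshly dissected arches are at background for Scx by both HCR and qPCR. I will then culture the two halves of each jaw in separate wells, one with an FGF bead and the other with the same formulation loaded with saline. At equal FGF loading, I will rank formulations by the paired increase in Scx, supported by later tendon markers such as Tnmd. If no workable stage is negative, I will report enhancement of tendon gene expression and leave initiation unclaimed.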